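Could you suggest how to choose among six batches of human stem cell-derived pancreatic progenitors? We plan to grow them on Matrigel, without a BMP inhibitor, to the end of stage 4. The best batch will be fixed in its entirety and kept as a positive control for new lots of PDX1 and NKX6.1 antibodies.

Picking a "best" progenitor batch often means letting an early marker vouch for a later ability. That flatters cells which carry the marker but fail a subsequent step. Without BMP inhibition, PDX1+/NKX6.1+ cells can also express the intestinal marker CDX2 and yield very few endocrine cells, and even low CDX2 doesn't guarantee competence.

That error needs a later ability to be at stake, however, and your cells will be fixed. They only have to contain the two antigens, which an intestinal program wouldn't make any less real.

Stain a sample of each batch with your current, validated antibodies, set the gates on definitive endoderm, and keep the batch with the largest clearly double-positive population.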